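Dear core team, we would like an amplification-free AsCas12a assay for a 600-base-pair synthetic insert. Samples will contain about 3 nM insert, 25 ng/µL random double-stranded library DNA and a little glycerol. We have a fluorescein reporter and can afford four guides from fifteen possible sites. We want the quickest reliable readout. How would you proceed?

Dear colleagues,

Your wanted molecule is a minority among others that can engage the same protein. In such mixtures, time spent on competitors comes out of the measured activity, and tests on separate components can mislead. Export through the drug transporter OCT1, for example, can be slowed by a second substrate that barely occupies its outer site, possibly through blockage from inside.

In your samples, library sites bearing a PAM and matching seed will hold up Cas12a. A guide that wins in buffer could therefore lose in use.

Counting those sites won't settle the choice. Random DNA gives every seed the same expected number, yet delays vary severalfold. The useful rule is empirical: purine-rich, low-GC seeds tend to be least affected, and pyrimidine-rich ones, especially those rich in uracil, most.

Please score the first eight spacer bases of all fifteen guides. Order four with at least five purines, if available, breaking ties by low GC. Because exceptions occur, we will test them in triplicate with and without library DNA, subtract no-target controls, and select the shortest fluorescence half-time in the library.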